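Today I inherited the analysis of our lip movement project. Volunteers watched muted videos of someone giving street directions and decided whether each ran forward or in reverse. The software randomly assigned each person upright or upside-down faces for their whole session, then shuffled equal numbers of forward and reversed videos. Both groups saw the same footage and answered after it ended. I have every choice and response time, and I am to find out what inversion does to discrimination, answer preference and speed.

Ordinarily I would compare the orientations directly and call the differences inversion effects. That reading is flawed when people see both orientations jumbled together. They may start matching upright with "forward" and inverted with "backward", and the constant switching may slow inverted trials. Those explanations are tentative, but for such data I would want a control with orientation in separate blocks.

Here, though, each volunteer saw just one orientation. Nobody switched, and nobody could use a changing orientation to choose between the keys. Only playback direction was shuffled, as it must be. I can go ahead without an extra control.

For each volunteer I will take H, the proportion of forward videos called "forward", and F, the proportion of reversed videos called "forward". Using the inverse cumulative normal z, I get d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. I will compare d′, c and mean log response time between the independent groups. I will also test each group's c against zero, with negative values meaning a preference for "forward". Then I will report the inversion effects with confidence intervals.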